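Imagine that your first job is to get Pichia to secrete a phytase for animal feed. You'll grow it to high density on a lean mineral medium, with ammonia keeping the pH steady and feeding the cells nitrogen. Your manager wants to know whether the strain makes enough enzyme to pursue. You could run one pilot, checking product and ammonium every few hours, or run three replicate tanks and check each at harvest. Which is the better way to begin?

Most of you would pick the three tanks, because you've been taught to replicate. But three empty lanes can't tell you whether the enzyme was never made or was made and then digested. We know that Pichia KM71H, living on ammonia from pH control, can suddenly lose all its secreted AMA1, a malaria antigen, to proteolysis. For phytase, that's a possibility you should check.

So take the pilot, and put every sample on a reducing gel. Does a band arrive and then leave? That's degradation. Did ammonium run out first? That supports nitrogen shortage. If there was plenty, look elsewhere.

If you see the loss, now use your three tanks. Start one with 5 g/L ammonium chloride, one with 5.5 g/L sodium chloride and one with nothing extra. The plain tank has to lose product again, or the test is void. Rescue by the first alone points to ammonium, by both to salt, and by neither to something else.

Keep ammonium chloride if it saves more intact phytase. And if plain runs repeatedly accumulate intact enzyme through harvest, carry on with just ammonia.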